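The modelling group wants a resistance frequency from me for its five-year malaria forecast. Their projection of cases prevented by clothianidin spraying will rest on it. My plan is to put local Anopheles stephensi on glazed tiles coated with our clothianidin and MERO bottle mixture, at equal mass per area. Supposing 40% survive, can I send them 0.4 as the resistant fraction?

That figure could build false resistance into the whole forecast. Clothianidin with MERO is far less potent against this species on tiles than in bottles, so my survivors could be entirely susceptible.

I need a susceptible colony's tile dose-response curve at 2000 ppm MERO, with MERO-only controls and doses covering several orders of magnitude up to 500 mg/m². Doubling its LC99.9 gives me the first discriminating dose to try. I'll expose the local mosquitoes under those conditions and send the modellers that survival fraction as the provisional input.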